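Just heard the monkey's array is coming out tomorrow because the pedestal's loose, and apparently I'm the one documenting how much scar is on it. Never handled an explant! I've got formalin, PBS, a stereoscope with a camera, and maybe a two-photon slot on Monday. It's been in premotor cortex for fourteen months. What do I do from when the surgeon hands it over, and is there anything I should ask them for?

Your main job is to keep it wet, photograph it and fix it without disturbing the tissue. Today, ask the surgeon to photograph it in place, avoid wiping it, and leave a centimetre or two of wire as a handle. Have them note its orientation, whether it was still seated, and where tissue was cut or pulled away. Ask for final impedances beforehand if feasible, and cultures before fixation, since loose pedestals can be infected. Also request any photographs of the cortex before and after the original insertion.

Bring labelled pots of PBS and 10% neutral buffered formalin. If this is a macaque, fresh tissue carries a B virus risk and the array is a sharp, so follow your facility's protective equipment and exposure procedures. Unless your stereoscope is approved for fresh primate tissue, fix first.

At handover, hold the wire with forceps, dip gently in PBS to remove blood, and take a quick photograph. Within about ten minutes, put it in at least 20 ml of formalin, tips up and touching nothing. Fix detached tissue separately. After about 24 hours at room temperature, or your biosafety protocol's required time, wash three times in PBS and refrigerate submerged.

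Take the careful photographs under PBS to reduce glare, covering the tips, back and all four sides with a scale and fixed exposure. Using the wire exit as your landmark, score each shank as bare, partly covered, fully covered or broken, noting tip coverage separately. Call it adherent tissue for now, because the stereoscope cannot identify scar. Some scar will have stayed in the brain, and normal pia can come away on the tips.

Take Monday's slot if you can. Secure the array by its wire in a dish of PBS and use a dipping objective. Excitation around 900 nm with detection at 450 nm shows collagen by second harmonic generation without staining. Start at low power, as the metal heats easily. Pia contains collagen too, so compare any vessels in the tip view, mirrored, with the pre-insertion photograph. A match indicates at least some pia, which you should report separately from scar. Without vessels or a photograph, leave the origin undetermined. If the slot falls through, the sample will keep for weeks in cold PBS with 0.02% sodium azide.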